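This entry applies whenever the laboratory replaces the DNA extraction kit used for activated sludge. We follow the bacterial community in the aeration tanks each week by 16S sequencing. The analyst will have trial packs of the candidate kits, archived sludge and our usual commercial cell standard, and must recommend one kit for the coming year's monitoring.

1. Run whole-cell standards from two suppliers through every candidate in duplicate, because one standard alone confounds product quirks with kit errors. ATCC's 20-strain mix can show about fivefold excess Bacillus with sound kits.
2. Compare genus shares with expectations weighted by 16S copy number, since reads count gene copies. Treat threefold agreement as a provisional guide.
3. If every candidate badly skews one standard alike yet recovers the other, score only the latter and document both, because the error follows the product.
4. Never retune lysis to fit the skewed standard, as this could bias sludge profiles.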